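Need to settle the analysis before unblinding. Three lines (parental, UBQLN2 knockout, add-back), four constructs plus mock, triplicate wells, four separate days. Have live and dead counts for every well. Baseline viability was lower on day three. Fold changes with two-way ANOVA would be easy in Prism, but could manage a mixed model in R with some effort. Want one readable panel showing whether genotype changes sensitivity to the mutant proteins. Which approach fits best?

I'd use a binomial mixed model, because it uses your counts and allows for day three's baseline. Make each line's mock (reagent only) the reference. A UBQLN2 knockout may be hurt even by a wild-type protein or tag, so comparing only against those could hide both sensitivity and rescue.

1. In glmmTMB, fit `cbind(dead, live) ~ line * construct + day + (1 | day:line) + (1 | day:line:construct)` with `family = betabinomial`. Make day a fixed factor, as four days estimate a variance poorly. The random terms stop triplicates counting as independent experiments, and the beta-binomial allows extra well noise.
2. In emmeans, test whether each construct's effect over mock differs between knockout and parental, then between knockout and add-back, with Holm correction. Repeat for each mutant over its matching wild-type protein if you have it, since calling the sensitivity mutation-specific requires that contrast.
3. Plot all constructs, including controls, along the x-axis and odds ratios for death versus mock on a log y-axis, coloured by line, with 95% intervals and four daily points. Report raw mock viability too, as the reagent may affect lines unequally.
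4. Before unblinding, record the contrasts and exclusions, and run the script on coded labels. Keep day three unless it fails an independent quality criterion.

If the model won't converge, average the triplicate logits for each day and run two-way ANOVA in Prism, matching both factors by day. Name that fallback now, as it is defensible for this balanced design and better than fold changes.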